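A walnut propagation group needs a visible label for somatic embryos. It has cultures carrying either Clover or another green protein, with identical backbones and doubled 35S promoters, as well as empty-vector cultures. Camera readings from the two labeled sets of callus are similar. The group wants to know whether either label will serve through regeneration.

Model each reading as S = B + P × V, where B is background, P covers promoter and tissue effects, and V is the variant's contribution. All can change with development, so equality in callus guarantees nothing later. In cotton embryos, G3GFP fades while doubled 35S keeps Clover and sfGFP bright.

Subtracting empty-vector background and dividing cancels P:

(S_candidate − B) / (S_Clover − B) = V_candidate / V_Clover.

Measure this in walnut callus and stage-matched embryos at fixed settings, using several independent lines because insertion effects do not cancel. A consistently falling ratio implicates the variant. Shared fading suggests the promoter or tissue.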